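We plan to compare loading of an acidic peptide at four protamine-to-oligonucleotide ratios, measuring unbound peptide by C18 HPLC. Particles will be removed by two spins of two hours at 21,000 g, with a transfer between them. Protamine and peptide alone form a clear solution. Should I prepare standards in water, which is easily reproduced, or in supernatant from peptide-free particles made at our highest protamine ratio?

The usual concern would be particles left in the supernatant, but your two long spins address that reasonably. Consider instead that calibration requires the instrument's surfaces to return the same fraction from every vial. Many weak attractions can add up to substantial retention, and other solutes can change how much. An enzyme assayed on cellulose, for example, can look sluggish until plenty of albumin is added, probably because it otherwise sticks to the fibres.

For you, the surface is inside the HPLC and the influential companion is protamine, which possibly acts by ion pairing. Water standards have none, so they may lose the most peptide. Free peptide would then read high and loading low, by amounts that could differ among your ratios.

Your second option is closer, but one blank supernatant cannot match four levels of leftover protamine. Wherever protamine is scarce, acidic peptide can stay in the system until the next injection, and more organic solvent may not dislodge it. Give every standard and separated supernatant an additional 75 µg/mL protamine as a first trial. With that addition, even water becomes a suitable base for standards. Verify that a protamine-only blank after the top standard contains negligible peptide, and that peptide area stays constant up to your highest total protamine. If either test fails, try a larger spike.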